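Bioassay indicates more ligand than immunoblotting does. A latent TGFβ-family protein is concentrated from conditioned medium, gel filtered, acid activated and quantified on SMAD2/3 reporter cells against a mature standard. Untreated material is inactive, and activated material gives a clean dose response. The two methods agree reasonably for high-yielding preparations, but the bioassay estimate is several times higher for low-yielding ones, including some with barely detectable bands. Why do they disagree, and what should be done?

The reporter is most likely also detecting background, plausibly latent TGFβ from the producer cells or serum, which can survive gel filtration but is invisible to your antibody. It too would be silent before acid and dose dependent afterward, and would dominate when yields are low.

Assay activated preparations at non-saturating dilutions with and without a selective blocker (100 nM GASP1 for GDF8 or GDF11), confirming that it silences your standard. Convert responses to concentrations before subtracting, and report only the blocked activity. The remainder should resemble identically purified, acid-treated empty-vector medium. Acid-treated buffer checks for pH artifacts. Test for TGFβ with neutralizing 1D11, or isoform-specific antibodies if your protein is itself a TGFβ. Where possible, confirm without acid using your ligand's activating protease (TLL2 for GDF8 or GDF11).

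If background dominates, collect in serum-free medium and add an affinity step, or routinely block the contaminant. Remeasure existing preparations too.

If the mock is inactive and all activity belongs to your protein, suspect the blot is underreading faint bands, and load more against a bracketing standard curve or use an ELISA.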